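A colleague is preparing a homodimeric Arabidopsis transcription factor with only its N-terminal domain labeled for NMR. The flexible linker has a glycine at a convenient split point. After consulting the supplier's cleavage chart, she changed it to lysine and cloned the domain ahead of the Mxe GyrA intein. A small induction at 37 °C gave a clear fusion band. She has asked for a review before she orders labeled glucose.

The most useful change is to put the glycine back. The chart ranks ease of cleavage, whereas her sample depends on a product:

Yield = fusion expressed × fraction intact at harvest × fraction thiolyzed × fraction ligated.

Junctions ending in Lys, Arg or Gln often hydrolyze in cells grown at 25–37 °C, and the released domain cannot ligate. She could lose close to half her label and still see a clear fusion band. With Gly she can expect to lose about a tenth or less, with good release in concentrated MESNA. This default has limited support and mixed results elsewhere, and it applies only to this intein in flexible linkers, so she should verify it as follows.

1. Restore the Gly directly before the intein, and clone a second junction in reserve.
2. Express both without label for about six hours at 25 °C, and run a thiol-free gel. Divide the free intein and fusion intensities by their respective masses to get I and F. The fraction lost is I/(I + F). If it is high, move the junction or try 18 °C. Cooling also lowers expression, so compare intact fusion per liter.
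3. Load chitin without thiols, then cleave at room temperature for at least 12 hours with 200 mM MESNA in strongly buffered HEPES, pH 7.4. Check the beads for remaining fusion, and confirm a mass 124 Da above the free acid.
4. Examine the cysteine partner. An Ssp DnaB fusion can cleave extensively in the cell, so exposing the cysteine with a protease may be safer.
5. Before ordering glucose, ligate as near 1 mM as solubility permits. Square the efficiency to estimate fully ligated dimer, so that 50% gives 25%. Recover unreacted fragments for another round. If ligation stays poor with soluble fragments, consider split-intein trans-splicing in vitro, accepting several linker changes.
6. Assay DNA binding, because the finished junction will usually carry a mutation.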